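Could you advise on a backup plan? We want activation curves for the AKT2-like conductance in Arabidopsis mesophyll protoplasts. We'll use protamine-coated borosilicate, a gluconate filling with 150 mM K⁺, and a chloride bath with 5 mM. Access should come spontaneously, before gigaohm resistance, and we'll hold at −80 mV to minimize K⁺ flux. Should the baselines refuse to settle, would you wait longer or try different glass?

Before doing either, I'd question the idle state, which you've chosen by calculating just one of its effects. A condition that minimizes one disturbance can still be hard on a living preparation, because the calculation says nothing about what else happens during a long exposure. If so, extra patience only extends the harm.

Your voltage is sensible as far as the K⁺ driving force goes. However, in these protoplasts, with access preceding the seal, a negative hold often produces inward current that increases until the cell is gone. Waiting longer would then lose cells, and you might reject perfectly good glass. I can't offer a mechanism, and this rests on one laboratory's experience without survival counts.

Hold at a command of 0 mV, starting before contact. The current usually declines and flattens within ten minutes, whereas growing inward current warns of failure. Confirm input resistance and access with small steps. Then give one-second commands from +120 to −160 mV in 20 mV steps, allowing 20–30 seconds at 0 mV between sweeps. Roughly 65–90% of your conductance can be active at this hold, so ordinary leak subtraction would remove real signal. Leave it off, let the positive steps close the channels, and keep resting the cells at zero.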